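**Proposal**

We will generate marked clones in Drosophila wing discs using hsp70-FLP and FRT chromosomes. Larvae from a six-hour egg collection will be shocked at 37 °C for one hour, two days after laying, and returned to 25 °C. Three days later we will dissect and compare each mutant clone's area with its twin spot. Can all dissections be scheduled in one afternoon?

**Review**

The schedule hangs on an intense trigger, and such triggers can disturb the process they start. I had in mind hsp70-CycE in salivary glands, where 37 °C retards and scatters S phase entry, probably through uneven recovery of transcription. There one uses 35 °C and dissects at 70–90 minutes.

For such scatter to matter, the measurement must depend on cells responding within minutes of one another. Here the heat produces a permanent recombination event that is read days later, which is a textbook use of 37 °C. Moreover, each clone and its twin arise from the same division, so they have equally long to grow whenever that division occurs. Keep the one-hour shock at 37 °C, dissect in a single afternoon, and analyse the areas as pairs.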